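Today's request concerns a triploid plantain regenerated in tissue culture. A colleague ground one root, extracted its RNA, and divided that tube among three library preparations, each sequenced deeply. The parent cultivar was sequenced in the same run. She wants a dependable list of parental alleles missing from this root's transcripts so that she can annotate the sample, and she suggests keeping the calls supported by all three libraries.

Demanding agreement can hide real deletions when replicates come from different plantlets or organs, because those may contain different cell lineages. These libraries all came from one tube of RNA. They represent the same mixture of cells, so disagreement among them reflects technical noise.

Her suggestion is sound. I will select confidently heterozygous parental sites, require adequate coverage in each library, and keep allele losses found in all three. I can then pool the counts for more precise fractions and report the list as a description of that root's transcripts.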